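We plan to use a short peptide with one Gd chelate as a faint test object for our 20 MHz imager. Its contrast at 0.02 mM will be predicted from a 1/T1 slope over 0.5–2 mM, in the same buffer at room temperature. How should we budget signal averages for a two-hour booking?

Your budget assumes that a coefficient stays fixed far from where you measured it. Impose something untrue on a fit, and its free parameters compensate. Energy curves fitted to simulations do this too, turning jagged when the noise allowance is set too small.

Here the slope would compensate. Even short hydrophilic conjugates can double their r1 between about 0.02 and 2 mM, probably by self-association. You might get half the predicted contrast, which takes four times the averaging to recover.

Before booking, measure eight concentrations from 0.02 to 2.5 mM, with replicate blanks and dilute tubes. Calculate r1 = [1/T1 − 1/T1(buffer)]/c for each. Use one slope only if these are constant. Otherwise budget from the rate increase measured at 0.02 mM.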